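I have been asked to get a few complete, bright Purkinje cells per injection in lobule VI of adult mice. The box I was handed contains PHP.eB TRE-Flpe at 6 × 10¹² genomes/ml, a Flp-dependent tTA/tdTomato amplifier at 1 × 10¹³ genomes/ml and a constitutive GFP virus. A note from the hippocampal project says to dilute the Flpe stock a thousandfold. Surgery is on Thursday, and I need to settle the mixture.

I should first turn that note into genomes. With 1 µl of driver diluted D-fold and 3 µl of amplifier, my ratio is (6 × 10¹² ÷ D) ÷ (3 × 10¹³), or 1/(5D). The note therefore means 1:5,000. That suits CA1, but labelling depends on Flpe leaking enough to start feedback, and this differs between cell types. Purkinje cells need nearer 1:30, so I want only a sixfold dilution.

That target is thinly supported, so I will also dilute twofold and twentyfold for 1:10 and 1:100, with replicate mice. Each tube gets 1 µl of twofold-diluted GFP virus, leaving the amplifier at 60%. I must not dilute the whole tube to get sparser cells, since activation would fall nonlinearly.

I will inject 250 nl and look at unstained sections three weeks later, counting red cells among green Purkinje cells. Around one in ten would be reasonable. Plenty of green without red means more driver, while faint green suggests poor delivery or tropism. I will keep whichever ratio separates arbors just off centre.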